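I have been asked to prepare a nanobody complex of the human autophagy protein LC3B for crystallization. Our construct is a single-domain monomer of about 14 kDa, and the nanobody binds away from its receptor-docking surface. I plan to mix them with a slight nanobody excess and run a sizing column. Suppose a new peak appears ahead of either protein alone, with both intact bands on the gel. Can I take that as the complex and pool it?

My first thought is whether binding could send the complex somewhere unexpected. That happens with human p62, where a nanobody against the UBA domain breaks up oligomers held together by the distant PB1 domain. The particles become smaller despite the added nanobody, and someone collecting only early fractions misses them. It takes a protein that assembles in the first place.

My LC3B is a monomer with one domain. There are no subunits to separate, so the ordinary expectation of unchanged or earlier elution applies. Adding a nanobody of roughly 15 kDa should about double the mass, and a stable complex should run ahead of either component on a column that resolves this range. The excess nanobody should trail behind it.

An earlier peak containing both intact proteins is therefore just what I would expect from binding. I have no reason to make an assembly mutant or set up a disruption titration. I will pool the center of that peak, leave out the tail overlapping free nanobody, and concentrate it for crystallization.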